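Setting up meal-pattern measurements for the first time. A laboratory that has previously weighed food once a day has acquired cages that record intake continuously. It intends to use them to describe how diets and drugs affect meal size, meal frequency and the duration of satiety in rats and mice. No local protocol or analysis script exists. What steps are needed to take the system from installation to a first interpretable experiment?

Validate the hardware first, establish a meal definition from baseline data, and then confirm that you can detect a known drug effect. Allow about four to six weeks, and treat rats and mice separately.

- Install the cages away from vibration and draughts, and synchronise the computer with the lights. Check each sensor with known weights, run it without animals for 24 hours to measure noise, and mimic meals by removing weighed food.
- Acclimate animals for about a week, singly housed unless the system identifies individuals. Adjust hoppers to limit spillage and hoarding, service them at a fixed time, and compare daily totals with manual weights.
- Record at least three stable baseline days. Check a few hours against infrared video to distinguish eating from climbing.
- Define meals provisionally as at least 0.2 g for rats or 0.02 g for mice, provided this exceeds sensor noise, separated by ten minutes. Plot log intervals between bouts and move the cutoff to the trough between short pauses and longer gaps. Fix it before comparing treatments, then check that conclusions survive cutoffs of 5 to 20 minutes.
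- Write a script that preserves raw files, flags refills and negative readings, and merges bouts into meals. Report intake, meal size, number, duration and following interval, separately for light and dark. Treat unfinished intervals as censored, and use the animal as the experimental unit.
- For satiety, regress each interval on estimated gut fullness at its start, using a mixed model. The usual ratio of interval to meal size ignores leftover food and confuses baseline waiting with delay due to fullness. Starting from zero after a long pause, add each meal's grams and let fullness x fall to max(0, √x − k × gap/2)² between meals. Choose one k per species that best predicts held-out control intervals. This works best in freely fed, light-phase rats on chow, so check the fit elsewhere. Slowed emptying can mimic greater sensitivity to fullness.
- Habituate 8 to 12 animals to injections, then compare saline with CCK-8, around 2 to 4 µg/kg intraperitoneally, just before dark onset. Counterbalance the order, leave 48 hours between tests, and expect a smaller first meal with little change in daily intake.

Use the pilot's variability to size the real study. Crossovers suit short-acting drugs, while parallel groups suit diets, which should be compared in calories too. Test each new diet for spillage, since soft, high-fat pellets crumble readily.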